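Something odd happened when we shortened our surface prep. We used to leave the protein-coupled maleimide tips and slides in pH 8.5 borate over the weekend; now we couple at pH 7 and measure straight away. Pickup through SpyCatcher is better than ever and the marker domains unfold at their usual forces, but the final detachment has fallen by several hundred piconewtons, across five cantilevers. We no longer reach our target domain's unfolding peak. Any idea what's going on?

The weekend in borate was probably strengthening your anchors. At pH 8.5, the ring formed by thiol-maleimide coupling hydrolyses open, giving a linkage that withstands considerably more force. Fresh pH 7 coupling leaves it mostly closed, so it now breaks before your target unfolds. Stretching also promotes ring opening, but a SpyCatcher tether is taken to failure on its first pull, leaving little chance for that. Normal marker forces argue against calibration, and the better pickup probably reflects fresher protein.

Keep coupling at pH 7, then rinse and restore the soak for both tips and slides, since the weaker end sets the limit. Try 50 mM borate, pH 8.5, overnight at room temperature, and return to your usual buffer to measure. Hydrolysis rates depend on the linker, so include your old weekend treatment as a positive control. Always soak after coupling, because hydrolysed maleimide no longer reacts with thiols.

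To check, split one batch into soaked and unsoaked sets and compare detachment forces at the same pulling speed. The high forces and target peak should return together. A partial recovery suggests that you need a longer soak.

If the soak costs too much activity, couple a short thiol-bearing sortase peptide first, hydrolyse that, and ligate suitably tagged protein on the day. Self-hydrolysing maleimides are another option. If pickup needn't be covalent, a strong reversible handle such as Fgβ/SdrG may also reach higher, probably because its anchors survive and strengthen over repeated pulls. Meanwhile, don't pool the recent runs with the old ones, because early detachment selects for the target's weakest unfolding events.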